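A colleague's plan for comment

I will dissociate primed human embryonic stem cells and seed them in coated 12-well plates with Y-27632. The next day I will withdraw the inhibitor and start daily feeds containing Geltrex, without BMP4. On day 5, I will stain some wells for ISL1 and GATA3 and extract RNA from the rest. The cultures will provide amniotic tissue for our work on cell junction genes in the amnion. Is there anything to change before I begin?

The step that matters most is starting the Geltrex on the day after seeding, and you have it in the right place. A next-day overlay is an appropriate way to make amniotic tissue, which is the material your junction work needs.

I would question that step if you were trying to obtain primordial germ cell-like cells. Primed human cells form those by day 3 when overlaid with 4% Geltrex 2 hours after seeding, with Y-27632 still present. Cultures on your schedule are mostly amniotic tissue or epiblast-like cysts on day 5 and do not contain them. Someone with that goal should try the complete 2-hour schedule beside a 24-hour one, and count cells co-expressing TFAP2C, NANOG and SOX17 on days 3 and 5.

None of your measurements depends on having germ cell-like cells, so their absence costs you nothing, and an early arm would use plates and antibodies to answer a question you aren't asking. Your ISL1 and GATA3 stains already address the identity of the tissue. Go ahead with the next-day overlay and the day 5 harvest as written.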